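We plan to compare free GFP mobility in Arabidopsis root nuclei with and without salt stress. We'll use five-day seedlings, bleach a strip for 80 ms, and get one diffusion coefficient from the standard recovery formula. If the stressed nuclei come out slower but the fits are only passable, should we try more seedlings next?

Look first at your use of one number for all the molecules. When a mixture is fitted as a single population, a shift in its proportions can pass for a shift in speed, however large the sample.

Any slow GFP would linger in your strip, bleach deeply and weigh heavily on recovery. A few percent under salt could lower the fitted D while the fast molecules move as before. That is only a suspicion in roots, and labs disagree about such a pool even in cultured cells, so check your curves.

Simulate diffusion within each nuclear outline, including the 80 ms bleach and the delay before imaging, since ignoring movement during the bleach also lowers D. Fit one component to each condition, average the residuals across nuclei, and inspect the earliest frames. Add a slow pool only if it removes a reproducible mismatch, then compare the fast D and slow fraction separately.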